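Anyone breeding conditional knockout mice would expect the animals to be normal until the gene is deleted. In one Atf4 line, they aren't. The inserted DNA has already spoiled the gene's splicing, so controls lack the protein and deletion appears to achieve nothing.

Psychologists get caught too. A nature video, watched alone in dim light, brings on some of the detachment that their experimental procedure is supposed to induce, narrowing the difference between groups. Each control has already travelled toward the treatment's result.

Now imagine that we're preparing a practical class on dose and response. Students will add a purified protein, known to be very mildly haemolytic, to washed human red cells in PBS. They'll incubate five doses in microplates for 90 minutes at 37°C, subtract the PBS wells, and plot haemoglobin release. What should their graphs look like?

You might sketch a gentle rise, but that assumes the reference stays put. If it travels the same way, the rise is understated. PBS is our defective control mouse, because washed red cells can lyse in it unaided. Protein can protect them, probably by coating surfaces and membranes. So the graphs may lie flat or dip negative, by an amount we can't predict, and students could conclude that the protein does nothing.

Tell them that equalling PBS doesn't demonstrate an absence of haemolysis. Give each dose a partner well containing equimolar bovine serum albumin in the same buffer. Have them set that well to 0% and fully lysed cells to 100%, and plot PBS separately to see how much it would have concealed.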